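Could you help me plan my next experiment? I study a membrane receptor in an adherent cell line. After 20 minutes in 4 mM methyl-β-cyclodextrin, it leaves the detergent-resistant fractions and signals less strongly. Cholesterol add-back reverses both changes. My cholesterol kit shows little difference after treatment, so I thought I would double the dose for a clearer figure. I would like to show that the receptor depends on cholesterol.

Cyclodextrin removes other lipids as well as cholesterol. A gentle treatment can reduce the phosphatidylcholine and sphingolipid shares and dislodge a protein with no visible change in bulk cholesterol. Add-back may still work, possibly by restoring order to a membrane that lacks something else. Your kit and your rescue thus leave open what was extracted. Keep your present dose and find that out first.

1. Set up vehicle, treated, add-back and time-matched recovery dishes beside your gradient dishes, on at least three independent occasions. The recovery dishes get no cholesterol and show what time alone repairs.
2. Wash and break the cells without detergent, clear the nuclei, and spin for an hour at 100,000 × g. Assay the pellet for protein and cholesterol. Blot total receptor and flotillin so that you can tell movement from disappearance.
3. Make chloroform and methanol extracts from every condition. Measure phosphatidylcholine and sphingolipids by mass spectrometry, or by thin-layer chromatography with standards and linear-range densitometry. This step matters most.
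4. Convert each lipid to an amount per milligram of protein and take 1 − treated/vehicle. Percentages alone distort the picture, because one class rises when another falls.
5. Run the gradients whatever the kit says. For receptor and flotillin, divide buoyant signal by the sum over all fractions.

You can argue for cholesterol loss if nothing else falls and add-back brings cholesterol and receptor behaviour to baseline. If other lipids drop or go unmeasured, write "cyclodextrin-sensitive and reversed by cholesterol loading." Suspect compensation if add-back overshoots control cholesterol or leaves other lipids low. To establish cholesterol's role, reduce its synthesis and look for the same shift.

Experience elsewhere is mixed, and similar doses often do remove substantial cholesterol, so let your extracts decide. Bulk assays can also miss a loss confined to the plasma membrane. Finally, none of this proves that displacement causes the weaker signalling.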